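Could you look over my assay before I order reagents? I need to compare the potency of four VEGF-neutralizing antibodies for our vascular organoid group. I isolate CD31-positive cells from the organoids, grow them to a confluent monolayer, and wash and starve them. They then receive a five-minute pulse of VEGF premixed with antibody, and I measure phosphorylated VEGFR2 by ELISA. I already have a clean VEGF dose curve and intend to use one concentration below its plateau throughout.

Your signal arises within minutes as added VEGF activates receptors on washed, purified cells. Testing with and without VEGF and FGF2 matters when intact stem cell spheroids build networks over days, because vessels form either way but respond differently to drugs. Your monolayer assay involves no network formation, so one VEGF concentration is right. Titrate each antibody against it, keeping premixing and pulse times constant. Include unstimulated, VEGF-only and isotype controls, normalize to total VEGFR2, and compare fitted IC50 values across independent runs.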